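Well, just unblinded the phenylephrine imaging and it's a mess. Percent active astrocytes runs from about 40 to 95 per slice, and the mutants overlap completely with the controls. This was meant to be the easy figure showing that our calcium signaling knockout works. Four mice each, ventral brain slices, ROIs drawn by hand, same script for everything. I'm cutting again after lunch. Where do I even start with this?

Start with how "active" gets called. My best bet is that it scores drift or small residual events as full responses, especially if ROIs were drawn around flashing cells. If these are IP3R2 knockouts in the ventral tegmental area, most somata may still respond, with a low, sustained rise instead of large oscillations. Even wild-type adrenergic responses there vary between labs, so first confirm that your controls respond to the drug.

Before lunch, run the script on baseline alone and overlay ΔF/F traces by genotype, using a pre-drug F0. Many baseline hits implicate scoring or spontaneous activity. If mutant responses are simply smaller, compare amplitude or area per mouse, using anatomically chosen ROIs.

If both genotypes vary by day or slice order, suspect slice health or drug delivery. This afternoon, interleave genotypes, match region, recovery time and flow, and add 1 µM TTX to limit neuronal contributions. Apply phenylephrine once per slice, since responses can desensitize.

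If mutants still show control-sized, drug-locked responses, regenotype and stain for the protein. Save tails and fix spare slices today.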